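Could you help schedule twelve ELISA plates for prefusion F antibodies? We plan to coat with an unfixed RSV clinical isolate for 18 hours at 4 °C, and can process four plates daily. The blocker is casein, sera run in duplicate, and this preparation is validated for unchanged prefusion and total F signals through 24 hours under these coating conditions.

A routine temperature step can deplete one form of a protein, much as heat-treating serum reduces the carrier-bound form of the signalling protein Wnt3a, probably by damaging the carrier. Many RSV isolates fare worse at 4 °C than at 20 °C, and sensitive ones lose prefusion signal while total F holds, so untested isolates call for brief coating at 20 °C.

That loss requires an isolate that is vulnerable within your coating time. Your validation covers the right signal for longer than you need, so refrigerate as planned. Coat four plates at 3 p.m. on three successive days, and run each batch at 9 the next morning.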